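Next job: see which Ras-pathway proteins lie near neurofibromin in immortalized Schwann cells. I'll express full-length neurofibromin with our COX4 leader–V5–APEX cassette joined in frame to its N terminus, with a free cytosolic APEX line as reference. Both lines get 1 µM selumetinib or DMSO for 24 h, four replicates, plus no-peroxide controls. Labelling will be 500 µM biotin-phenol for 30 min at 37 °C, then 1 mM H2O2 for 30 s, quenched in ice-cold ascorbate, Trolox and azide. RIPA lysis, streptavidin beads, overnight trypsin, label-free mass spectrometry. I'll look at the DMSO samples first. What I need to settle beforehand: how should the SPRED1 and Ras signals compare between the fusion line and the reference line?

The comparison depends on where the cassette takes neurofibromin. APEX and V5 alone add roughly 30 kDa to a 320 kDa protein and might well be tolerated. The COX4 leader, however, is a mitochondrial matrix targeting sequence, and you have placed it at the extreme N terminus, where it works. It should direct the fusion through TOM and TIM23, with APEX entering first. Neurofibromin's size may cause stalled import or degradation, but neither restores its normal location. A substantial share would have to escape targeting to report normal neighbours, and I would not expect that.

SPRED1 recruits neurofibromin to Ras at the cytosolic face of the plasma membrane. Biotin-phenoxyl radicals act over roughly tens of nanometres and do not cross the inner mitochondrial membrane, so matrix APEX cannot reach those proteins. Free cytosolic APEX can. Your no-peroxide controls would look fine regardless.

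I therefore expect SPRED1 and Ras to be lower in the fusion line than in the reference, probably near background, while matrix proteins such as HSP60 and TCA cycle enzymes dominate. That would say nothing about neurofibromin's normal partners, and selumetinib will not correct it. Rebuild the fusion without the COX4 leader, and check that the reference lacks it too. Before mass spectrometry, image V5 and biotin labelling against a mitochondrial marker, and confirm that the fusion is full length and suppresses Ras signalling. SPRED1 enrichment would then be a reasonable expectation, with Ras possibly weaker because its contact is transient.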